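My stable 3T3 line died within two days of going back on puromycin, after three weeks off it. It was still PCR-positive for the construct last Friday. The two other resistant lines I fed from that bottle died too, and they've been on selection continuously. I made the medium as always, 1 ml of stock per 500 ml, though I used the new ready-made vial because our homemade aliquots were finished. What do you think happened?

Most likely the new vial is more concentrated than your homemade stock, and you overdosed them. Ready-made puromycin is usually 10 mg/ml, so 1 ml in 500 ml gives 20 µg/ml, whereas a 1 mg/ml homemade stock would have given 2 µg/ml. That jump can kill resistant cells. The two continuously selected lines dying points to the bottle, rather than silencing during the break.

Compare the vial's label with your old recipe, checking the drug name too. If it is 10 mg/ml and you want 2 µg/ml, you need 100 µl per 500 ml.

If the concentrations match, either the old stock was weaker than labeled or something else is wrong with that medium. Feed spare resistant cells with the suspect bottle, fresh medium alone, and fresh medium with the new puromycin. Death only in the suspect bottle implicates that preparation, while death in both drug conditions calls for a new kill curve, about 0.5 to 10 µg/ml, alongside parental cells.

Meanwhile, move any survivors into fresh drug-free medium, or thaw replacements and give them a couple of days before selecting. Write the new volume on the vial's box so nobody else gets caught.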